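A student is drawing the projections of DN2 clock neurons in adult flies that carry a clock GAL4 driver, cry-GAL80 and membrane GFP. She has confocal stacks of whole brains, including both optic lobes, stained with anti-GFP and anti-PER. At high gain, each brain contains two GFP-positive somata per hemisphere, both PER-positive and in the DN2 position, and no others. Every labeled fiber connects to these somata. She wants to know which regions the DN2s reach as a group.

**Question 1. When can a genotype like this give a misleading drawing?**

It misleads when GAL80 fails to silence some of the parent driver's cells. Whole groups can stay labeled even though they express CRY, and their fibers are then easily credited to the DN2s. Each parent cell type therefore remains a candidate until stained brains show that it lacks the reporter.

**Question 2. Does that concern apply to her stacks?**

It does not. She has looked through entire counterstained brains at high gain, and the only labeled somata are DN2s. Every fiber leads back to them. The absence of other groups is something she has observed, so no neighboring arbor needs to be identified and set aside.

**Question 3. How should she make the drawing?**

She should trace in the ordinary way. She starts at the somata, follows each branch through successive optical sections to its visible end, and records the regions it crosses. All of the labeled arbor can be reported as belonging to the DN2 group.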